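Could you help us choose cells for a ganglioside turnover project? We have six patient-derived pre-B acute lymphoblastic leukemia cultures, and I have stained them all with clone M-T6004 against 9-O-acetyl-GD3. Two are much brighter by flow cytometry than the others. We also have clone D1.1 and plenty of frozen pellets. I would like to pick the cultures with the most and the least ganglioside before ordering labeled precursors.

Choose them from a lipid measurement. Both clones recognize a glycan and also bind proteins in pre-B leukemia extracts, so fluorescence may overstate the ganglioside by an unknown amount.

1. Extract lipids from equal cell numbers, avoiding alkali, which removes O-acetyl groups. Rank the cultures by thin-layer immuno-overlay or mass spectrometry.

2. Lyse other pellets in 1% Triton X-100 at pH 7.4 and blot them. Probe adjacent strips with each clone, anti-nucleolin and an esterase-inactive hemagglutinin-esterase Fc probe for 9-O-acetyl sialic acid. Enough of this modification survives SDS-PAGE and transfer to be detected. Expect numerous antibody-reactive bands, including one near 100 kDa containing sialylated nucleolin and another near 75 kDa.

3. Bind lysate to Cancer antennarius lectin in buffer with 50 mM calcium chloride, and elute with 200 mM citrate. Blot the input, flow-through and eluate. Those two bands should be among the few retained. Many reactive proteins and much nucleolin will pass through, so do not call every band O-acetylated.

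4. Digest the eluate with sialidase. The 100 kDa band should vanish as nucleolin shifts to about 75 kDa. A remaining antibody-reactive doublet could mean resistant sialic acids or binding independent of them. The Clostridium perfringens enzyme prefers α2,3 linkages and may be inhibited by O-acetylation.

5. Immunoprecipitate nucleolin and blot it with each clone. This matters especially for D1.1, whose assignment to nucleolin is indirect. Identify unknown bands by mass spectrometry.

6. Treat replicate strips with active 9-O-acetylesterase, inactive enzyme or buffer. Loss of probe binding only with active enzyme establishes O-acetylation. Test the antibodies separately, since their need for it on these proteins is unproven.

These patterns rest mainly on one cell line, so yours may differ. If the flow and lipid rankings disagree, use the lipid ranking for your turnover work.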